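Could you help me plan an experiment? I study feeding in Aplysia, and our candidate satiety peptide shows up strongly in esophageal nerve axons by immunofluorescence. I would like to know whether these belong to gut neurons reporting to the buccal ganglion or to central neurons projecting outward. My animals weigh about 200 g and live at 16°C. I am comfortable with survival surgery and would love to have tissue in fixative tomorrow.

Operate tomorrow if you like, but put fixation three days after surgery. Under anesthesia, knot 6-0 silk hard around one esophageal nerve, halfway from the ganglion to its first branches. Close the wound and return the animal to its tank. At 72 hours, fix and stain the ganglion with both nerves attached.

An overnight experiment assumes that transported peptide will dam up at the knot, and you cannot count on that. You are waiting for the isolated parts of the axons to lose their label, most likely by degenerating. That is unlikely to show on day one and is erratic on day two.

Judge both halves against the unoperated nerve. Your gut neuron hypothesis predicts weak fluorescence between knot and ganglion, even if the gut half looks entirely ordinary. A central source predicts the reverse. Follow up with biocytin backfills and immunostaining, allowing for poor filling of small cells.

The interval has been little tested and your peptide may differ, so treat an unchanged nerve as a reason to try a longer survival.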